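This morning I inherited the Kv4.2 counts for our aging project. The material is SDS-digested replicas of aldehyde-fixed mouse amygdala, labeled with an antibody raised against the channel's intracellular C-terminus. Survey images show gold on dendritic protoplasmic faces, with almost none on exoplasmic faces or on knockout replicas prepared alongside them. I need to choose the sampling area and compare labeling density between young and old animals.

The usual first choice is to count on the protoplasmic face, as topology predicts. That reasoning fails for K57/1, which was raised against an extracellular Kv4.2 loop but specifically labels the cytoplasmic side in fixed rodent brain. My antibody, however, targets the intracellular C-terminus, and the survey already shows knockout-sensitive labeling on the expected face. Prediction and observation agree for this preparation, so there is nothing to resolve. I will sample dendritic protoplasmic faces, divide particle counts by membrane area, and compare the age groups as usual.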